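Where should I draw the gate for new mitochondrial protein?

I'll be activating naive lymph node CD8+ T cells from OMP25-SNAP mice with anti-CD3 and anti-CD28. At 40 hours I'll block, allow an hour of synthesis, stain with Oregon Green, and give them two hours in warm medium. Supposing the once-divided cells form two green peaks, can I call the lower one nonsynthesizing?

Most people would gate at the valley, but after that rest the valley separates cells by turnover. Nearly every live, once-divided cell starts green, and autophagy then clears the label from a subset.

Skip the rest and acquire directly after washing, setting your gate with tag-negative and freshly blocked controls. To see the loss itself, chase spare cells at 37°C with 20 nM bafilomycin A or vehicle, expecting the drug to slow it only partly. Count cells above background at time zero as synthesizing, however dim they become later.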